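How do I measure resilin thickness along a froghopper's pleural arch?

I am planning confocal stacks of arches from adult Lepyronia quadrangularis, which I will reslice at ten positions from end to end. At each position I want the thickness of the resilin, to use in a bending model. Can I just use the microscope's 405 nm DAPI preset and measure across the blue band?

Best answer: That band can include chitinous cuticle, which is itself blue at 405 nm in this arch, so you risk giving your model the wrong thickness. Soak the cleaned arches overnight in PBS containing 1% Triton X-100 and 0.01 mg/ml Acridine Orange, which marks the resilin. After clearing, scan two channels: 488 nm with detection at 520–580 nm for the dye, and 405 nm with detection at 410–465 nm for cuticle. At each of your ten positions, measure across the dyed layer.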